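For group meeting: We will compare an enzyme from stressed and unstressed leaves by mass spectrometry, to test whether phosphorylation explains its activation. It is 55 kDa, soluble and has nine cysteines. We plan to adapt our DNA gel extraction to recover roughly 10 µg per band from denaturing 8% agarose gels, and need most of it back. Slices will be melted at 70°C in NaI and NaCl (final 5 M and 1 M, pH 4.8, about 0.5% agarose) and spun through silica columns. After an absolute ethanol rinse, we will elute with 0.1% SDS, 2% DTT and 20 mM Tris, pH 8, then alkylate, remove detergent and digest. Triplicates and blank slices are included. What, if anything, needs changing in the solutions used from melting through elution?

This chemistry was designed for DNA, so let's see what changes with a protein. Binding comes first. An unfolded protein should adsorb to silica in concentrated salt at pH 4.8, though the yield is unmeasured. Absolute ethanol should keep it there while removing iodide, and SDS at pH 8 is a sensible way to release it. Ten micrograms is a modest load, and phosphoserine and phosphothreonine should tolerate brief heating at this mild acidity.

What about the iodide itself? In air, especially when warm and acidic, some oxidizes to iodine. DNA largely tolerates a trace of that, but cysteine reacts rapidly, and methionine, tryptophan and tyrosine are vulnerable too. Would a trace be enough? Ten micrograms at 55 kDa is 0.18 nmol, giving 1.6 nmol of cysteine. A 50 µL slice diluted sixteenfold makes 0.8 mL, so we have about 2 µM thiol in 5 M iodide. Oxidizing roughly one part per million of the iodide could consume it all.

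That could leave cross-linked protein stuck on the column and spread peptides among modified forms, distorting the phosphorylation comparison. There is DTT in the eluent, but it arrives late. It can reduce disulfides, but cannot undo sulfinic acids, sulfonic acids or iodination. Blank slices contain no enzyme to damage, and triplicates would share the problem.

So the protection has to be present during melting. Sulfite is the usual preservative for NaI, but it can convert disulfides to S-sulfonates, adding an unwelcome 80 Da. DTT reduces iodine readily even at this pH and is already in the workflow.

I would add fresh DTT, about 50 mM, to freshly made, colorless NaI/NaCl solution before the slice goes in, and leave the rinse and eluent unchanged. Check recovery on one known 10 µg band before committing the leaf samples.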